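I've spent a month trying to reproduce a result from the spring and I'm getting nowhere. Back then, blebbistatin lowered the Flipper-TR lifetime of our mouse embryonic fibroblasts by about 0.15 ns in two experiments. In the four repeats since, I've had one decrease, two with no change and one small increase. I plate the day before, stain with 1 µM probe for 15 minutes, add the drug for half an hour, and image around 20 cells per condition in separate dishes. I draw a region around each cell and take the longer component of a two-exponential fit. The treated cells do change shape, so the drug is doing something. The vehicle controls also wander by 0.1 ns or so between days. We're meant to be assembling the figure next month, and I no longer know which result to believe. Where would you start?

I'd start with the blebbistatin itself, because it behaves badly under the blue light used for Flipper. It fluoresces, which can contaminate the decay, and illumination both inactivates it and makes it phototoxic. The shape change only shows that it worked before imaging. For now, I wouldn't believe either result, since six mixed experiments with that much control variation haven't established an effect.

These are the causes I'd work through:

- The drug may be distorting the measurement. Image unstained cells with and without it at your usual settings. Appreciable extra signal means trouble, though a clean result doesn't exclude photodamage. Switch to para-aminoblebbistatin, which is photostable and essentially nonfluorescent, at around 20 to 50 µM.
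- Your regions may sample different membranes after treatment. Whole-cell outlines include internal membranes with shorter lifetimes, and their share changes with shape. On glass, adhered membrane can also read lower than free membrane by more than your whole effect, so a change in focus or footprint can shift the average either way. Reanalyse the spring and recent files blind, using plasma membrane masks and comparable planes. In bottom-plane images, analyse the outer 2 µm separately, since it includes free membrane curving upwards. This needs no new cells, so do it today.
- Dish variation may be hiding a small effect. Image the same marked cells before and 30 minutes after addition, alongside a vehicle dish on the same schedule. Keep density, temperature, serum and focal height constant, and include probe in the drug solution so that you don't dilute it.
- The longer component may be poorly constrained. Pool each mask into one decay, aiming for at least 100,000 photons, and check whether the intensity-weighted mean lifetime tells the same story.

Then commit to three or four independent days with the new drug and paired design, fixing the analysis beforehand. Finish each session with a hyperosmotic shock, such as an extra 300 mM sucrose, which should clearly lower the lifetime. Y-27632 at 10 µM is a good fallback for reducing contractility.

Plot each day's change relative to vehicle, with a confidence interval. If the shock works and the drug does little, report that. Lowering contractility doesn't necessarily lower membrane tension.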